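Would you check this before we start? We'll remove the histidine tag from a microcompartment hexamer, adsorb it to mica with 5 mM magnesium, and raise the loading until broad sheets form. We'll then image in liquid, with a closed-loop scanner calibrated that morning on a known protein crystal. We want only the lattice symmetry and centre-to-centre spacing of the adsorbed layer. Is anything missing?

Scale error is the first concern with any spacing, and your same-day calibration covers it.

You are also binding a deformable layer straight onto a hard plane, which can suppress bending out of that plane. Untagged shell proteins laid down with magnesium can form flat sheets that hide their curvature, probably because they adhere so closely. Someone measuring three-dimensional shape should therefore retain the tag as a tether, in mildly acidic buffer.

For that to mislead you, though, your conclusion would have to depend on relief, and you want only the packing of the layer as it lies on mica. Direct adsorption suits that purpose, and flat sheets can show subunits that curved patches leave unresolved. Go ahead with the cleaved protein and 5 mM magnesium, and measure symmetry and spacing within well-ordered areas.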